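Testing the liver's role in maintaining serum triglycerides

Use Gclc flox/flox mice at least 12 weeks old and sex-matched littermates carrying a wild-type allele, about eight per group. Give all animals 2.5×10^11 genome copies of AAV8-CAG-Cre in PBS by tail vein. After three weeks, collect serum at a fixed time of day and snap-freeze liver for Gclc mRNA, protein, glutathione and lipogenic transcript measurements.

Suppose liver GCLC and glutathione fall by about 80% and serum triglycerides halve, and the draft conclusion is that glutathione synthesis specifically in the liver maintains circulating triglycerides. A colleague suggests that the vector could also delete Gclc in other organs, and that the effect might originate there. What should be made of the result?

Your littermate controls account for the virus and Cre, and your assays confirm liver deletion, but neither shows where else Gclc was lost. That depends on the capsid and promoter. AAV8 strongly favours liver, yet your dose, roughly 10^13 genome copies per kilogram, also reaches heart, skeletal muscle, pancreas and fat. CAG is active in all of them, and because a little Cre deletes permanently, low vector levels can produce substantial recombination over three weeks. Some deletion outside the liver is therefore expected, probably in a mosaic pattern.

Could that matter for a halving of triglycerides? Heart, muscle and fat clear triglycerides through lipoprotein lipase, fat supplies fatty acids for hepatic VLDL production, and pancreatic damage could alter digestion or insulin. Patchy deletion would have to disturb these considerably to explain the whole fall, so the liver remains the likeliest main source. A contribution is quite credible, however, and even reduced hepatic lipogenic transcripts could be secondary to altered feeding or insulin.

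Your colleague is right that this experiment cannot support "specifically in the liver". It shows that Gclc deletion by a systemic, liver-favouring vector lowers serum triglycerides. Repeat it with hepatocyte-restricted AAV8-TBG-Cre in both genotypes, recording food intake and body weight, and check the recombined allele and glutathione in heart, muscle, fat and pancreas. I would expect much of the fall to persist, and if it does with those tissues spared, you can make the liver claim.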